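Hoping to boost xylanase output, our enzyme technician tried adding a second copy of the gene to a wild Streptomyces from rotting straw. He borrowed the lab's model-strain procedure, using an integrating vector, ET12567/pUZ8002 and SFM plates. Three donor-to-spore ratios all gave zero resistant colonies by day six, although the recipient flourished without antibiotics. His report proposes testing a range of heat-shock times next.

All those zeros share one agar, and agar alone can make transfer fail. Before adjusting heat shock, he should repeat with casein starch plates beside SFM, supplementing each with 10 mM MgCl₂. The recipe per liter is starch 10 g, casein 1 g, K₂HPO₄ 0.5 g and agar 15 g, at pH 7. How widely this helps is uncertain, hence the pairing. I would include methylating S17-1, given a possible gain exceeding tenfold. Day six is also too early to stop. Continue through day ten at least, and subculture any slick, sporeless growth on selective medium without added magnesium or calcium before calling it contamination.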